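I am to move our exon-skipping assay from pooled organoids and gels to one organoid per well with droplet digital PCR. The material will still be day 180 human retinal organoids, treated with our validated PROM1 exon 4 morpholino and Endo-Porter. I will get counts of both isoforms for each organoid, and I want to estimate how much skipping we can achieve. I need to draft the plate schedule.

Better counting won't make the biology faster. Skipping in these organoids grows over four weeks, so a precise day 2 value would still undersell the oligo and tempt me toward toxic doses. Our plate robot could also remove something important: it's unresolved whether the rise after one dose needs oligo left in the medium. I won't depend on a single washed-out dose. I'll program weekly additions of 10 µM morpholino with 6 µM Endo-Porter, include control morpholino wells, watch lactate dehydrogenase against untreated wells, and count isoforms at week 4.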